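It is easy to read strong statistical support on a bacterial family tree as proof of the genus. But resampling the data and switching algorithms both reuse the underlying sequence alignment, and where genera differ by few bases, its errors can fool them all. Repeated checks cannot test something that they all take for granted.

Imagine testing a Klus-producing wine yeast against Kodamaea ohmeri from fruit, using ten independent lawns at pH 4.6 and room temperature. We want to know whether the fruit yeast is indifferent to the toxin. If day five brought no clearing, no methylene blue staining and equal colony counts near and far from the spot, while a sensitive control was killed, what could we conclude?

The ten lawns are like the resampling, and the three readouts are like the algorithms. What they take for granted is that a responding cell stops growing or dies. They would support "no killing detected", but claiming indifference would overlook any response that leaves cells healthy.

K. ohmeri can make just such a response to a Klus producer: a slowly appearing, raised white halo, rich in elongated cells, with no detectable loss of viability. Before reporting a negative, extend the incubation. Nobody has fixed the best endpoint, but checking on alternate days for a fortnight is sensible. Examine cells from beside the spot under the microscope, even without a ring, and compare their shapes with distant cells and those beside a toxin-cured producer. Elongation only around the original producer would indicate a toxin-dependent response, whatever the other three tests said.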